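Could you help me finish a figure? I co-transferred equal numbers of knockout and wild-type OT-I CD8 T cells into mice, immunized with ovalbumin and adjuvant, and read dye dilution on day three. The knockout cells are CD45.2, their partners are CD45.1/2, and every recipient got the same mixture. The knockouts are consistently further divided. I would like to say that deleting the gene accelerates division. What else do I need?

Your knockouts could be slowing their partners by monopolizing dendritic cells, which would produce the same gap. Repeat with an equally large parallel group receiving CD45.2 wild-type littermate OT-I cells plus the same partner preparation, matching ratio, dose and immunization. Score each population's highly divided fraction. Estimate knockout minus littermate, then partners beside knockouts minus partners beside littermates, with confidence intervals across mice. The first contrast tests your claim, and the second tests whether the baseline moved. Merely subtracting the control gap blends them. Meanwhile, claim only an advantage over competing wild-type cells.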